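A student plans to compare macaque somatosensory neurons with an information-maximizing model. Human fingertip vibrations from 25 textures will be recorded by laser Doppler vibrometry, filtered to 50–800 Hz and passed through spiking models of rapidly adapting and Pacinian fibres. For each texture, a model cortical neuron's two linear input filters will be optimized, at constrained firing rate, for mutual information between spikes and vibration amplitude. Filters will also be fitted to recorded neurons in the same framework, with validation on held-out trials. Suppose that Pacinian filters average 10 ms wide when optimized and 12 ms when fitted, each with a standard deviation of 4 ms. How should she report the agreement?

The comparison is between the filter width that best transmits information about texture vibrations and the width that best describes real neurons. Both are expressed in the same framework, so they can be compared directly, provided that width is defined identically. The optimized filters were not tuned to the cortical recordings, and held-out validation checks that the fitted filters predict responses.

The means differ by 2 ms, so the fitted filters are 20% wider than the optimized ones. That difference is half of the 4 ms standard deviation. If the distributions are roughly normal, they overlap by about 80%. The model therefore gets the timescale right, with a modest offset.

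It is tempting to make more of the matching standard deviations, but they describe different things. One is variation among textures, and the other is variation among neurons, including fitting error. Their equality does not show that particular neurons are matched to particular textures, although it leaves the comparison of typical widths intact.

Whether the offset is statistically distinguishable from zero depends on the number of neurons. The standard error of the optimized mean is 0.8 ms across 25 textures. With, for illustration, 25 neurons, the 95% confidence interval for the difference would run from roughly zero to 4 ms. She should give the interval for her actual sample and plot both distributions, since a nonsignificant test would not establish equality and a significant one would not make the difference large.

She should report close, approximate agreement, in words such as these: "Pacinian filters fitted to cortical neurons were similar in width to those optimized for information transmission (12 ± 4 ms and 10 ± 4 ms, respectively; mean ± SD), averaging 2 ms wider. This is consistent with cortical neurons integrating Pacinian input on a timescale suited to conveying texture vibrations."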